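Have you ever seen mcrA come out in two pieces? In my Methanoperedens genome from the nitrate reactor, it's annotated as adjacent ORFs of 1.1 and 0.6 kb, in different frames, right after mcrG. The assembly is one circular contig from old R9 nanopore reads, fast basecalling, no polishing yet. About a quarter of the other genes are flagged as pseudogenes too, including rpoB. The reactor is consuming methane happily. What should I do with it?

This is almost certainly a frameshift from a sequencing error. Your pieces add up to a normal mcrA of about 1.7 kb, and unpolished, fast-basecalled R9 assemblies are full of homopolymer indels, which also explains the pseudogenes. To confirm, run BLASTX on the region against Methanoperedens McrA, then inspect the reads at the frame change in IGV.

- If you have the raw signal files, basecall again with a super-accuracy model, using Guppy 6 or an older Dorado that supports R9. Reassemble with Flye and polish with the matching Medaka model.
- If you have DNA, ideally the original extract, add about 50-fold Illumina coverage of this genome and run Polypolish, then Pypolca. This is the surest fix.
- If you only have FASTQs, Racon followed by Medaka will help, though errors will remain. Proovframe can then restore reading frames for annotation, but report those corrections as inferred.

After reannotation, expect pseudogenes to fall to a few percent. If mcrA stays split, Sanger sequence across the junction before editing it by hand.

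Don't judge success by rpoB alone, because that subunit is naturally encoded by two genes in Methanoperedens and its relatives. Just check that each is intact.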